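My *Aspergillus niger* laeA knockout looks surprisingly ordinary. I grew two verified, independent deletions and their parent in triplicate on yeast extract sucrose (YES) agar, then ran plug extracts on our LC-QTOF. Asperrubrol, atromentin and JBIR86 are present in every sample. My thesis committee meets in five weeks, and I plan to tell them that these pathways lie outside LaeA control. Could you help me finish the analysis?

That statement would misclassify three compounds that can depend on LaeA. YES allows *A. niger* to make all three without the regulator, while on Czapek yeast autolysate (CYA) agar their production requires it. Nobody knows how the bypass works, but your data establish only that LaeA is dispensable on YES. You have time to repeat the comparison on CYA, and you should lose only a couple of compounds from your coverage.

First, weigh out, per liter, 30 g sucrose, 15 g agar, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g MgSO₄·7H₂O, 0.5 g KCl, 10 mg ZnSO₄·7H₂O, 10 mg FeSO₄·7H₂O and 5 mg CuSO₄·5H₂O. Inoculate your three strains in triplicate. Include fresh YES plates if possible, since the contrast is documented in just one lineage and you should confirm it in yours.

Next, leave the plates in a dark 25 °C incubator for seven days, a workable time though not a proven optimum. Take three plugs per plate into ethyl acetate, dichloromethane and methanol, dry down the extract, and dissolve it in methanol for injection.

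Then confirm that the parent makes each compound on CYA, because absence from every strain tests nothing. Compare areas within each medium and accept changes shared by both deletions. Search for increases and new peaks too, such as aspernigrin A. Should your three compounds persist, move to a leaner medium before drawing conclusions.

Record pH at harvest as well. These mutants acidify poorly, and a repeat at controlled pH will show whether that accounts for any change. Spare instrument time could go to liquid nitrate minimal medium, which reveals increased BMS-192548 but is unsuitable for atromentin and JBIR86.

Finally, show your committee the media side by side. Describe any compound lost only on CYA as requiring LaeA on CYA, with that requirement bypassed on YES.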